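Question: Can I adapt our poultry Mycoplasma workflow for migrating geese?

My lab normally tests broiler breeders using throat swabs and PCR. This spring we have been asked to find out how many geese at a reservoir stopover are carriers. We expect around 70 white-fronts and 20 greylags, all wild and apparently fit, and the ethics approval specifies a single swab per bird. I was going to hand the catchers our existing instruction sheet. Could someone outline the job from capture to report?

Best answer: Rewrite the sheet so that the catchers swab the cloaca. Your usual sample works because the familiar chicken mycoplasmas inhabit the airways. Those of geese are mainly cloacal and genital, and that is no quirk of farming or disease. Most of your white-fronts could be positive at the vent while hardly any are positive in the throat. Even an excellent PCR would then leave you wrongly reporting that carriers are scarce.

Here is the whole job.

1. Pass a sterile synthetic swab gently through the vent to about 1–2 cm. Rotate it in contact with the lining, since you want more than a smear of faeces.
2. Put it into PCR-compatible transport medium in a cool box, and get it to −20 °C or below the same day. The depth and storage conditions are ordinary practice and have not been optimised.
3. Test extracts by genus-specific 16S rRNA PCR. Faecal material can block amplification, so accept a negative only if its internal control worked.
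4. Check positives for M. anserisalpingitidis, which will probably account for most, and then for M. anseris, M. anatis and M. cloacale.
5. If all four are negative, send the 16S product for sequencing. A sizeable minority may land here, and they can be real, unnamed goose mycoplasmas.
6. Back up several M. anserisalpingitidis identifications by sequencing part of rpoB.
7. Give the number positive over the number tested for each goose species, with different swab sites on separate rows. Avoid treating detection as proof of disease or transmission.

The direction of the difference is more dependable than its size. Evidence is thin, comes mainly from hunted birds in one area, and is weaker for greylags. If you can obtain fresh carcasses or amend your approval, take both swabs from some birds and count how many are found by each site alone.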